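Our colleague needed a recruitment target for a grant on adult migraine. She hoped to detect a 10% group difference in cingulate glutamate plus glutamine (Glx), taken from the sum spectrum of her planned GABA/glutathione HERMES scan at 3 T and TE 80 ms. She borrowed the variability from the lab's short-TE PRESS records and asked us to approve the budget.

HERMES combines the same transients into sum and difference spectra. Despite avoiding subtraction, sum Glx can vary with linewidth, and its between-person coefficient of variation (CV) is roughly 20–25%, against about 15% for GABA-difference Glx. For 80% power at two-sided α = 0.05, she needs 16 × (CV/10)² people per group, or 64–100 versus 36. She should budget for PRESS itself, since neither alternative reliably preserves its participant rankings, even rescaled. Findings differ among labs, so she should check CVs and linewidth correlations in pilot scans before fixing recruitment.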